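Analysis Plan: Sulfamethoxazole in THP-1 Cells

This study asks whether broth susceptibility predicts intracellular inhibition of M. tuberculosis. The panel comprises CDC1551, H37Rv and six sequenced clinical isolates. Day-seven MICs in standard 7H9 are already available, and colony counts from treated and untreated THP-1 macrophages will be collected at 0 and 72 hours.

Existing MICs may mislead because 7H9 omits vitamin B12, which macrophages apparently furnish. In MetH-defective strains such as CDC1551, B12 represses the remaining methionine synthase, MetE, presumably trapping folate and sharply lowering sulfonamide MICs.

We will therefore retest every strain with no supplement, with B12 titrated from 1 µM, and with B12 plus 1 mM L-methionine to assess starvation. Conditions lacking drug-free growth will be excluded. The B12 MIC will be our primary predictor. We will report unsupplemented-to-B12 MIC ratios by metH status, with H37Rv as the intact comparator.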